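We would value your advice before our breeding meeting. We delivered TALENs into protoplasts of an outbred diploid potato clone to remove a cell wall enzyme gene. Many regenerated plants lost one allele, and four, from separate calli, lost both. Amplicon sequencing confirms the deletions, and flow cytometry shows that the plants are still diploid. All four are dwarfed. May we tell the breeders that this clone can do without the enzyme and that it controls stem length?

Hold both statements until you have looked beyond the amplicon. Your four plants may come from cells that became homozygous over much of a chromosome, perhaps because only those cells could regenerate without the enzyme. In outbred potato, that loss of heterozygosity could also expose recessive variants that stunt growth, with ploidy unchanged.

Sequence the donor clone, the four nulls, some single-allele plants and regenerants edited elsewhere. For each site heterozygous in the donor, divide alternate reads by all reads and plot the result by position. Look for blocks at 0 or 1 instead of 0.5, including short ones beside the gene. Use twice the window depth over median nuclear depth, in windows of about 500 bases, to distinguish two-copy blocks from losses.

Blocks equally common in controls implicate editing or tissue culture. Blocks peculiar to nulls, especially with a shared haplotype, hint at selection, though four plants cannot prove it.

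Otherwise unchanged nulls support dispensability under your conditions. If all have large blocks, tell the breeders that viability is known only in those backgrounds. Then test height against each plant's own complemented line, and test necessity by shutting off a covering copy in verified heterozygous material and sequencing survivors.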